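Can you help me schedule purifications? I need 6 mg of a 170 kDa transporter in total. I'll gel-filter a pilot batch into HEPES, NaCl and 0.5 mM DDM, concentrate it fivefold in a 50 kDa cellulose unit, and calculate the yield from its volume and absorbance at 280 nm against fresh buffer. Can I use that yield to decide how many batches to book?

Imidazole from an earlier step would be the usual objection to that reading, but gel filtration removes it. Your blank also skips a filtration that the sample goes through, and filters can enrich micellar additives in ways that their ratings don't foretell. For reasons still unclear, dilute DDM passes 50 kDa PES but accumulates on cellulose like yours. You may well finish with about three times the free detergent in your blank.

To distort the yield, though, that detergent would have to contribute to the signal. DDM has no chromophore at 280 nm, and a millimolar or two of small micelles scatters negligibly. Blank against fresh buffer, convert the absorbance with your extinction coefficient, and multiply by the volume. Divide 6 mg by that yield, round up, and book the batches with your usual margin.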